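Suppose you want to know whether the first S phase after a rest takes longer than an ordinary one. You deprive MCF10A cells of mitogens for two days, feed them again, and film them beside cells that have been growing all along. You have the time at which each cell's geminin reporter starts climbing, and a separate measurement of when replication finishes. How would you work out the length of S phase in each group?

A geminin reporter rises when APC/C-Cdh1 stops marking it for destruction, and detectable DNA synthesis need not begin at that instant. In your growing cells, the two events nearly coincide. In your refed cells, EdU appears roughly an hour later. Subtract onset from finishing time, and you credit only the refed group with an extra hour of replication. That error survives the comparison.

So calculate duration as finish − (onset + d), giving each condition its own d. To obtain it, film parallel wells, pulse EdU for 10–15 minutes, and fix at once. Bin the cells by time since onset, and find where median EdU moves lastingly above that of reporter-low G1 cells.

Expect about zero for growing cells and about an hour for refed cells, although support for that hour is slim enough that you should repeat the measurement yourselves. Your first S phase may well remain longer, but the difference will shrink by around an hour. Remember, too, that you are timing detectable synthesis. Very slow replication could begin sooner.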